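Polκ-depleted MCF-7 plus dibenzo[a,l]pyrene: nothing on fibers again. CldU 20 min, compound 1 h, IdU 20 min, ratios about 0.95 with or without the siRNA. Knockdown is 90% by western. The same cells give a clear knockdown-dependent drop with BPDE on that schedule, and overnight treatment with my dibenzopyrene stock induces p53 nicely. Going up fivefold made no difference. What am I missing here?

You're probably missing time for metabolic activation. BPDE is already reactive, whereas dibenzo[a,l]pyrene needs CYP1B1/1A1 and epoxide hydrolase, so adducts build over hours. That fits the overnight p53 response and explains why more compound didn't help.

- Keep CldU first, treat for 1 hour, wash, and pilot drug-free gaps of 0, 1 and 3 hours before IdU. The colors needn't touch, so compare median IdU over median CldU with gap-matched vehicle.
- This compound may need longer. If so, pretreat for 4, 8 and 16 to 24 hours at your original dose, then give both pulses. Compare absolute lengths with vehicle for each siRNA, since both tracks may shorten and leave the ratio near 1. Check EdU, as p53 arrest can deplete S phase.
- To keep your current schedule, use the dibenzopyrene 11,12-diol-13,14-epoxide, freshly diluted from anhydrous DMSO. This is also the most direct test.
- If tracks stay normal despite γH2AX induction, try S1 nuclease for repriming gaps. If they shorten equally with and without knockdown, another polymerase may bypass these adducts.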